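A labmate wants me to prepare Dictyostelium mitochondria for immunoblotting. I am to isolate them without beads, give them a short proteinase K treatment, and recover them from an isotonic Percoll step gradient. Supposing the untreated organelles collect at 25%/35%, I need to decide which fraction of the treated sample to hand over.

I cannot assume the band stays put. Bead-purified Acanthamoeba mitochondria drop from 25%/35% to 35%/50% after brief proteinase K treatment, with both membranes looking intact by electron microscopy. That isn't established for Dictyostelium or bead-free preparations, so I will check. I will run treated and enzyme-free halves, with identical warming, buffers and spins, on matched gradients with a 50% bottom layer. After locating the bands, I will collect both interfaces, compare a matrix marker, and hand over the treated fraction that carries most of it.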